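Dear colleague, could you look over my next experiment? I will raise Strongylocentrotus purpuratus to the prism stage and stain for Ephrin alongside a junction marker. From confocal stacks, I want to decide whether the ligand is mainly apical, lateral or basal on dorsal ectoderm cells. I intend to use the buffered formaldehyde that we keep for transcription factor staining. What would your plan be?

Buffered formaldehyde is the customary choice, but it can give you a handsome dorsal stain that omits the main site of labeling. After fixation in PEM, a buffer formulated to stabilize the cytoskeleton, most visible dorsal Ephrin is on basal cytonemes. These narrow extensions into the blastocoel are also present in living embryos. Neither routine formaldehyde nor methanol shows them, although that rests on limited observations with one antibody.

I would proceed as follows.

1. Prepare PEM fixative, conventionally formaldehyde with PIPES, EGTA and magnesium, from an established urchin protocol, as versions may differ. A 20-minute fixation in modified PEM works. Put part of the batch in your own fixative for comparison.
2. Wash with PBS, block, and apply your antibodies, with phalloidin to confirm actin in the extensions.
3. Identify the basal surface by DIC and collect profile sections at matched settings, allowing for extensions up to 15 µm long.
4. Use ventral ectoderm, whose cytonemes lack Ephrin, as the negative control.

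Add basal cytonemes to your three categories, and make the assignment from the PEM embryos.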